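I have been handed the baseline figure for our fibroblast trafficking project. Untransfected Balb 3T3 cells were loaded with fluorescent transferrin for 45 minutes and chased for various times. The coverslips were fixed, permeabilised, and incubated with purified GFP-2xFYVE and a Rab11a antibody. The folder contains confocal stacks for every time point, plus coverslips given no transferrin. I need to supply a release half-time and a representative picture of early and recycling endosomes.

Seeing 2xFYVE beside a recycling assay makes me check when the probe met the cells. Expressed in living cells, it can tie up the PI3P that early endosomes need to supply the pericentriolar compartment. Rab11a then disperses, even at lower expression, while transferrin release carries on at its usual pace.

Here the protein went on after fixation. All the trafficking had finished before any PI3P was bound by the probe, so it cannot have rerouted transferrin or dismantled the compartment. I can treat it as an ordinary stain and analyse the data as usual.

I will outline the cells, sum their transferrin fluorescence through each stack, and subtract the background measured in cells given no transferrin. Dividing each time point by the value at the start of the chase gives the fraction retained. I will fit the decay for each independent experiment and report the half-time with its spread.

For the picture, I will choose a typical cell from the end of loading and project its whole stack. The legend will state the order of fixation and staining.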